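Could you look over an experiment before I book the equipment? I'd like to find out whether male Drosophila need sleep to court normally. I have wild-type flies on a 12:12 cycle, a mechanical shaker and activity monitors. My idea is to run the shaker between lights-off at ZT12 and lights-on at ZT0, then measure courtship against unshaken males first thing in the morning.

A quick overnight run would probably suggest that sleep is dispensable, because courtship largely survives that particular schedule. It falls when the 12 hours span ZT16-ZT4, and falls steeply after 16 hours.

Use three groups, starting with about 24 males each:

- Shake the first during ZT12-ZT4 for 15 seconds a minute.
- Shake the second during ZT20-ZT4 for 30 seconds a minute.
- Leave the third alone.

Give all three a ten-minute assay at ZT4.5. Both shaken groups receive four hours of agitation and equal recovery time, so much poorer courtship in the first points to extended sleep loss. Controls shaken a day earlier could simply have recovered from the physical stress.

In parallel flies, measure lost sleep and look for rebound against the same hours before deprivation, since loss alone doesn't prove high sleep need. Check that deprived males still walk, too.

Support for these schedules is limited to one laboratory's strain and setup, so run a pilot. Confine your conclusion to the hours tested and to males, as female receptivity doesn't appear to decline similarly.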